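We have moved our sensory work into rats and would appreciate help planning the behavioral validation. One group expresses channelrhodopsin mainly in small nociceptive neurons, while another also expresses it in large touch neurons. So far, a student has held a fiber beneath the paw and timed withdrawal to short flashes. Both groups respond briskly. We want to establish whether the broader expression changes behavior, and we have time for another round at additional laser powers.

Spend that round varying how quickly the light comes on. A flash drives a synchronized volley that can produce similar reflexes from different afferent populations. A slow rise may separate them, both in how long a rat waits and in how repeatable that wait is. Support comes from limited mouse work, so treat these settings as provisional.

1. Put the fiber in a holder and maintain one spot diameter. Handheld intensity can wander by roughly a tenth.

2. Beginning with very dim light, estimate each rat's 50% threshold from five intensities, presenting five 100 ms flashes at each. Follow with three flashes at each of several suprathreshold levels.

3. Program intensity as I(t) = Imax × t/T, with T = 15 s. Adjust Imax in preliminary trials until the faster group lifts after about 1–2 s, then lock it for everyone.

4. Collect no fewer than seven ramps per rat, balancing their order with flashes. Record throughout, and extinguish the light when the paw lifts. Rest animals for at least two minutes while filming licking and guarding, since a delayed lift does not establish reduced pain.

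5. Compare groups on two ramp summaries per rat: median latency and coefficient of variation (SD/mean). Pooling trials would confuse an inconsistent animal with a mixture of consistently quick and slow ones. Report failures to respond and censor them at the cutoff.

6. Draw cumulative latency curves for both waveforms, identifying each rat. If flash latencies form two clusters, give each cluster's share and timing. Locate the trough yourself, because the mouse boundary of about 75 ms may not transfer.

7. Inspect late trials for loss of illumination, look for trends over successive trials, and expose rats lacking the opsin to the complete ramp to check for warming.

Opsin desensitization may also shape responses to prolonged light, so a group difference alone will not identify a circuit mechanism.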